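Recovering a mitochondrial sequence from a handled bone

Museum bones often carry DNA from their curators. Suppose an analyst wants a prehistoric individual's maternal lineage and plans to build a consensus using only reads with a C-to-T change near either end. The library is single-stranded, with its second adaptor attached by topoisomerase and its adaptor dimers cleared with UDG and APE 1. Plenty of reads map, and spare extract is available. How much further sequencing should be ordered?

Terminal C-to-T changes in ancient reads come largely from uracil, the very base that UDG removes. In this preparation, digestion precedes completion of the copied strand, so copying does not guarantee protection. The 3′ signal can disappear despite ordinary yield, mapping and 5′ damage. A damage filter then has fewer authentic reads to keep, and deeper sequencing cannot restore the missing signal.

Before budgeting, plot both ends using unfiltered reads. If only the 5′ end rises, rebuild the library without either enzyme. Suppress dimers with a short first adaptor, HPLC-purified and 5′-phosphorylated, that carries a dSpacer where the uracil stood. Ligate it, copy with Taq, add the second adaptor and purify. Fill the nick in the PCR mix (72°C, five minutes) before denaturation, and amplify with a uracil-tolerant enzyme. Include a blank and input dilutions, as dimers escape more readily at very low input.

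Support for this remedy comes from few samples, so confirm with a shallow run that both ends now rise. Estimate the required depth from the new library's share of unique mitochondrial reads passing the filter.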